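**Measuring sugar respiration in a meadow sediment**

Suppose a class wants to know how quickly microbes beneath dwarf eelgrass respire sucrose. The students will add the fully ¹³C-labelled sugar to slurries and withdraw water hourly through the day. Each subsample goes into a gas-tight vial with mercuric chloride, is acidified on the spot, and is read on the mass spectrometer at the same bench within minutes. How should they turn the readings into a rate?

First decide whether each reading represents the moment of withdrawal. In seagrass slurries fed labelled sucrose, subsamples sometimes show signs of metabolism even after a supposedly ample dose of mercury. This matters when vials are stored with labelled organic carbon inside, because ¹³CO₂ formed on the shelf is mistaken for respiration in the slurry. Such work calls for a frozen companion sample to establish how much substrate was consumed.

These students acidify and measure within minutes. Any cells still active have almost no time to add ¹³CO₂, so poisoning alone is sufficient.

Dose and mix each vial, and calibrate with inorganic carbon standards prepared at the same liquid and headspace volumes. Measure the natural ¹³C atom fraction in slurry without added label. Then calculate:

Excess ¹³C = inorganic carbon concentration × (sample atom fraction − natural atom fraction).

Plot this against time and fit the initial linear portion. Divide the slope by twelve to express it as sucrose equivalents respired, multiply by the volume of water per gram of dry sediment, and report that rate.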